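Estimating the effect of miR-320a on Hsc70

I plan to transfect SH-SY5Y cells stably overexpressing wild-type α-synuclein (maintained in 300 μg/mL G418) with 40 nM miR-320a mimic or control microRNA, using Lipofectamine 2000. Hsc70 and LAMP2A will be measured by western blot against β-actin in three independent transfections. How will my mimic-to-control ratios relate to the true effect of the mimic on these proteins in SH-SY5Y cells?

Your ratios should be fair estimates of the mimic's effect on each protein in this cell line, at 40 nM and at your chosen harvest time. They will scatter around that effect with ordinary transfection and blotting variation.

Overexpressed α-synuclein could shift the resting levels of Hsc70 or LAMP2A, since it is a substrate of the chaperone-mediated autophagy pathway in which they work. However, the mimic and control go into the same stable line, so both start from that same baseline. If overexpression had raised Hsc70 by half and the mimic then lowered it by 40%, you would compare 0.9 with 1.5 and still obtain 0.6. To change the ratio, overexpression would have to alter how the cells respond to the mimic, and nothing here points to that. Even then, the ratio would be correct for the model you are studying. G418, Lipofectamine and the load of small RNA are likewise shared by both groups.

Normalize each band to β-actin within the linear range of detection, calculate the mimic-to-control ratio within each transfection, and report the three values with their geometric mean. A ratio consistently near 0.6 would mean that the mimic lowers that protein by about 40% across the culture, while a ratio near 1 would indicate little or no change. If Hsc70 falls and LAMP2A holds steady, you can report that the mimic reduces Hsc70 without detectably changing LAMP2A.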